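A reaction used to make something detectable can manufacture forms that were never in the sample. Consider a maleimide dye, meant to attach to one cysteine on a protein. Left overnight in excess, it also attaches to amines. The protein glows and may still respond in a binding assay, so nothing announces that the labelling step has made different molecules from those intended.

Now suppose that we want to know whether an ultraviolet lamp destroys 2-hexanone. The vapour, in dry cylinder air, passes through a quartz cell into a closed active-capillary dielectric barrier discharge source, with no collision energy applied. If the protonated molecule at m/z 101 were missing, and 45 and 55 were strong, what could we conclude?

About the lamp, nothing yet. The discharge, like the dye, is a reactive step credited with a single job, and its own products could make us overestimate the destruction.

Here the extra chemistry breaks molecules instead of decorating them. Very dry air needn't switch the source to NO⁺ adducts. It can keep transferring protons, from an m/z 29 ion that is probably N₂H⁺, violently enough to fragment small ketones almost completely. Untouched 2-hexanone then gives 45 and 55, much as if we had deliberately collided its protonated molecule.

So, downstream of the cell, add air bubbled through pure water until it makes up about three quarters of the flow. Wait at least eight minutes, hold the humidity steady, and compare 101 and its hydrate with the lamp off and on.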